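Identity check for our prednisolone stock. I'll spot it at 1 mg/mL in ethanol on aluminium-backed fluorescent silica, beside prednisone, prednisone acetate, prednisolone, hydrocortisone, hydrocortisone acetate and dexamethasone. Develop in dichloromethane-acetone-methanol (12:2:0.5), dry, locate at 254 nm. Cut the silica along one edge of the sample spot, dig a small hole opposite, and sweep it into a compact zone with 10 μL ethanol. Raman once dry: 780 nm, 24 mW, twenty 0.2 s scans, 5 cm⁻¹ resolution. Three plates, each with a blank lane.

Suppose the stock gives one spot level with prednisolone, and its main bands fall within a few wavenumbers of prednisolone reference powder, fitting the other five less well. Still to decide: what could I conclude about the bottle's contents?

We have two different kinds of evidence on the board: migration, which reflects interaction with silica, and Raman bands, which reflect molecular structure. Could the handling have distorted the second? Dissolving and redepositing a steroid can change its crystal form and hydrogen bonding, broadening bands or moving them slightly. But ethanol and brief contact with silica should leave prednisolone chemically intact, and we are still measuring ordinary Raman scattering. Shifts would have to obscure the overall pattern to defeat identification. Here they are about the size of our 5 cm⁻¹ resolution, and it is implausible that they would turn another steroid's whole pattern into a better match for prednisolone.

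Next we ask whether a close relative could pass both tests. The acetates should run well ahead, and prednisone differs in both migration and its additional ketone. Hydrocortisone may run nearby, but lacks the second double bond in ring A, changing the strong bands around 1600 to 1660 cm⁻¹. Dexamethasone shares that ring system, so its exclusion rests more on migration and the remaining fingerprint, and we have found that it fits less well. An untested analogue such as methylprednisolone is not formally excluded, but nothing suggests it in a bottle labelled prednisolone that agrees on both measurements.

With the blank lanes clear of those bands, we can reasonably conclude that the stock is prednisolone, in the sense that this is its principal detectable component, and that it is none of the other five. The identity check passes. It does not establish percentage purity or the original crystal form, since minor co-migrating steroids, water and substances invisible at 254 nm could go unnoticed. If we need the content as a number, we should use a quantitative HPLC assay.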